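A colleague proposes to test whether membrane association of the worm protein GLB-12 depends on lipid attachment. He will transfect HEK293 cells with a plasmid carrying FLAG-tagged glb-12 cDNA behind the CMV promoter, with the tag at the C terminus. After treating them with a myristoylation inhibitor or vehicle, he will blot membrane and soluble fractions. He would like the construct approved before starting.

The usual first choice would be exactly this cDNA plasmid, and I see no reason to alter it. The gene's name did prompt one check. When glb-12's own flanking regions are used on arrays in C. elegans, somatic gonad expression depends on native introns being present, so an intronless construct needs them supplied. His plan uses CMV in a human cell line. No worm regulatory region is being asked to drive anything, and the coding sequence provides the protein he wants to study.

The remaining points are routine. He should confirm a band of the expected size against untransfected cells, and add the inhibitor around the time of transfection so that it is present as the protein is made. He should lyse without detergent, clear the nuclei, pellet the membranes and load equal cell equivalents of each fraction. A membrane marker and a cytosolic marker will show how clean the separation is, and he can then compare the membrane share of total FLAG signal between treatments.

I approve the cDNA construct as drawn, without added intron fragments.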